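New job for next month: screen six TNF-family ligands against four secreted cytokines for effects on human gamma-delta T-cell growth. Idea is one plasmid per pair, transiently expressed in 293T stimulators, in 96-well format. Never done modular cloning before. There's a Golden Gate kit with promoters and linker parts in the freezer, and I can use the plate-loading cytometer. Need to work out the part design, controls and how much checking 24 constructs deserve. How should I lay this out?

I'll start with ten single-gene plasmids and co-transfect the pairs, since a secreted cytokine needn't come from the ligand-bearing cell.

1. I'll check the kit's overhangs and mammalian parts, then order coding sequences without internal BsaI, BsmBI or BbsI sites. Each gets the same promoter, Kozak and polyA. TNF ligands are type II proteins, so their C termini stay untagged in these plasmids.
2. Assembly takes about 40 fmol per part and 30 cycles of 37°C and 16°C, five minutes each. I'll digest two colonies per construct and sequence one whole plasmid.
3. Adding ligand-only, cytokine-only and empty-vector controls makes 35 conditions, run in triplicate with three donors. Each plate also needs T cells alone and an anti-CD3/IL-2 positive control.
4. I'll transfect 20,000 cells per well with 100 ng total DNA, checking ligands by flow and cytokines by ELISA in a pilot.
5. Next day, mitomycin-treated, washed stimulators get 20,000 dye-labeled gamma-delta cells and suboptimal anti-CD3, since costimulation needs a TCR signal. I'll read bead-normalized counts and dye dilution on day 6.

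If single plasmids prove necessary, I'll default to ligand-T2A-cytokine, removing the ligand's stop codon and keeping the cytokine's signal peptide. Placing a type II ligand second can nearly abolish surface display while secretion looks normal. That may not hold for every pair, so I'll pilot a few in both orders. The 2A tail may reduce ligand potency, so I'll compare activity with co-transfection and keep two promoters as a fallback. All 24 would deserve sequencing and both expression checks, because a dud looks like a biological negative.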